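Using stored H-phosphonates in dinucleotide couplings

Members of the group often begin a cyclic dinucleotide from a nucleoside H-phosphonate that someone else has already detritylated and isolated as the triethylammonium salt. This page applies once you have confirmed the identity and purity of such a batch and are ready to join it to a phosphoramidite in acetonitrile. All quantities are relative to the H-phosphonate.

Treat the salt with dichloroacetic acid and pyridine even though it carries no DMT. Untreated, it may dissolve too poorly to couple, and more or different activator will not correct that.

1. Check your protecting groups, since they must survive acid.
2. Dissolve in dichloromethane (12 mL per mmol). Add water (10 equivalents) and 6% dichloroacetic acid in dichloromethane (12 mL per mmol), and stir for 10 minutes. This is thought to produce a more soluble form.
3. Add pyridine (18 equivalents) to neutralize the acid.
4. Evaporate and co-evaporate three times with anhydrous acetonitrile, because water consumes amidite. Skip purification to retain pyridinium dichloroacetate, the presumed activator.
5. Insist on a clear solution at about 0.4 M in dry acetonitrile, because a suspension risks wasting amidite.
6. Add amidite (1.3 equivalents) in acetonitrile to reach 0.1 M, and stir for 10 minutes. No separate activator should be needed.
7. Stabilize the new linkage by oxidizing with tert-butyl hydroperoxide (3 equivalents, 30 minutes).

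This default rests on sparse evidence. Drop it only if your salt dissolves freely at 0.1 M and performs as well in a small side-by-side coupling.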